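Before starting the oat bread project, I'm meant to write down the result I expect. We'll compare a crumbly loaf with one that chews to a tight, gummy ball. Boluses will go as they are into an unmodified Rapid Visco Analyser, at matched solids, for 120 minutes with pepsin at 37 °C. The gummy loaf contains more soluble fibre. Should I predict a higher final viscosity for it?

Fibre can thicken the liquid only if it gets there, and I'm relying on rotation alone to open up a cohesive ball. Things that cling together can orbit with a stirrer almost unharmed, probably because nothing stands in their way.

In our smooth cup, the gummy bolus seems the likelier to be hauled around whole. Trapped fibre might lower the reading, while the lump's drag might raise it. The net error hasn't been measured, so I can't predict the order, and I could end up crediting fibre for a mixing artefact.

The cup needs changing before a prediction is worth making. I'll mount three vertical plastic baffles, 1 × 1 × 50 mm, equally spaced, leaving the standard paddle about 1 mm of clearance. Once a pilot shows free turning and no riding lump, final baselines can fairly test the fibre idea. I also expect transient spikes, probably from pieces squeezing past the baffles. I'll keep the raw trace to see whether they last longer for the gummy loaf, which would suggest slower disintegration.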